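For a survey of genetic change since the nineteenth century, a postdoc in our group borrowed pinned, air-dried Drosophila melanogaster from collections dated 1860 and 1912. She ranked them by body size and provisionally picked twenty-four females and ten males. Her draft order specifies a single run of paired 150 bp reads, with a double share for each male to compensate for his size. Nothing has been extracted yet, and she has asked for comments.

The extra reads are probably going to the wrong flies. Among small air-dried insects, the larger specimens seem more prone to poor libraries, perhaps because slow drying prolongs decay. Good preservation can outweigh a shortage of tissue, and a 1 mg male can deliver a sound genome even from 1860. The evidence is thin, the drying explanation is untested and results vary among labs, so the plan needs its own check.

1. Swap females for males wherever either would serve. For work on the X, remember that a male provides one copy at half depth.

2. Hold most spare capacity for the remaining females. Multiply their number by one third to one half, and add a tenth of the males. Her current list implies eight to twelve weak females and about one weak male.

3. Incubate each whole fly in lysis buffer with proteinase K at 56°C for two hours, without shaking. Order paired 50 bp reads, because inserts will be around 50 bp and longer reads would mostly cover adapter.

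4. Begin with a shallow run, and adjust the shares using insert length, mapped fraction and duplication. Insert length is a better guide to eventual breadth than to depth.

5. After the main run, flag anything below 10× depth or 80% breadth, and top it up if unique molecules remain. For genomes that stay weak, call the most frequent base at each site and count one allele. This should keep most of them usable.

6. Verify sex from X depth divided by autosomal depth, which is near 1 for females and 0.5 for males. Then compare the sexes' autosomal quality separately for 1860 and 1912, so that age and handling cannot pose as a sex effect.

7. Inspect variants found in only one genome. An A/T share clearly above the roughly 55% typical of modern flies suggests deamination. In that case, drop these singletons from analyses sensitive to rare alleles.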